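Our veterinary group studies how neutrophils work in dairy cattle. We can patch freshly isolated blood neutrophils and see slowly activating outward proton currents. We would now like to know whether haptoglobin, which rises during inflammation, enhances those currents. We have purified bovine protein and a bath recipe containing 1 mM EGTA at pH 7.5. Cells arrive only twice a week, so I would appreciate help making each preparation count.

Spend the first preparations finding out whether your bath would hide a response. External chelator favors Hv1 opening and can use up the shift an activator would produce. Its effect ranges from about ten to several tens of millivolts depending on the cell, and I cannot predict it for bovine neutrophils.

1. Remake the bath without EGTA or added divalent ions, and exchange the haptoglobin into it.
2. Record in that bath, then with haptoglobin, with 1 mM EGTA, and with both. Match the pH and wash between applications.
3. Fit conductance against voltage and compare the four midpoints. Try albumin as a reference activator.
4. Run the main concentration series without chelator.

If haptoglobin still works in EGTA, zinc removal alone is an unlikely explanation. If it stops working, both zinc removal and direct action remain possible. Pursue the mechanism with cloned channels, using a zinc-site mutant corresponding to human H140A and substitutions in the S3–S4 loop. Then look for association by single-molecule colocalization, with a size-matched, unrelated protein as the control.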